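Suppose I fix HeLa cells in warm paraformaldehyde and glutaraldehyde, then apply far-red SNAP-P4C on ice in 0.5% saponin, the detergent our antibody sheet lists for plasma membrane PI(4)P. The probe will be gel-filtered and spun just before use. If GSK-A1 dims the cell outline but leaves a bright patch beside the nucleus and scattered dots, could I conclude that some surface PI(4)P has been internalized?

**Accepted answer:** Dots make most people think of aggregates, but freshly cleared probe makes those unlikely.

Your inference relies on a preparation staying selective after its detection reagent has been swapped. Selectivity observed with one reagent may vanish with another, and structures that were always present then look like new arrivals. You are treating all saponin signal as surface-derived, so you would read resident internal lipid as evidence of transport.

The rule of saponin for the surface and digitonin for the Golgi describes antibodies. Under your conditions, SNAP-P4C labels plasma membrane, Golgi and endosomes in the same cell, though the reason is unknown. GSK-A1 should mainly remove the first, leaving just the pattern you describe.

Keep your protocol, and add vehicle-treated cells and markers for all three compartments. Then test two more inhibitors separately, at 100 nM for 30 minutes. PI4KIIIβ-IN-10 should dim the patch, while PI-273 should dim the dots and some of the patch.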